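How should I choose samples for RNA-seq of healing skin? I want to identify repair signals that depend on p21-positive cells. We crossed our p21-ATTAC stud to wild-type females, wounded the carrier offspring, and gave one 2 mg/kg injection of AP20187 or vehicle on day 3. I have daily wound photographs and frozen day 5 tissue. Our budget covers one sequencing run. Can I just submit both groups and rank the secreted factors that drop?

That ranking could mostly reflect noise between two groups that both still contain the cells. Your cross makes every carrier heterozygous. At this single dose, delayed healing can require two copies, probably because one provides too little caspase.

Your samples may also miss the relevant signals. Skin keeps p21 mRNA ready and starts making the protein around 90 minutes after injury. Positive cells are plentiful on day 3, but removing them then may leave closure unchanged.

Before spending the budget, do this.

1. Type your breeders with an assay that detects both the insertion and the empty locus. An ordinary positive band cannot establish zygosity.

2. Produce homozygotes for drug and vehicle alike. Intercrossing your carriers requires about four pups per usable mouse. A homozygote paired with a heterozygote requires about two.

3. Keep the dose at 2 mg/kg, but give it shortly before wounding. Repeat your day 3 regimen in another homozygous cohort, ideally beside heterozygotes, to separate dosage from timing. Add wild types given drug.

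4. Take daily photographs, normalize to each wound's original area, and focus on days 1–3. Measure the advancing epidermal tongue in early sections, and bank sequencing tissue within that window.

5. Stain for p21 protein at around 24 hours. Transcript counts cannot substitute, since even unwounded skin has the mRNA. Score the layers separately, because dermal cells may disappear while keratinocytes persist.

6. Check the biology another way with the p21 inhibitor UC2288, using 10 mg/kg on days 0–2 or days 3–5.

Then sequence early tissue from groups with demonstrated depletion, and link changes only to loss of the depleted population. Experience varies across labs, and the zygosity evidence is slim. Heterozygotes might respond to higher or repeated doses, so let your own staining settle which animals are usable.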